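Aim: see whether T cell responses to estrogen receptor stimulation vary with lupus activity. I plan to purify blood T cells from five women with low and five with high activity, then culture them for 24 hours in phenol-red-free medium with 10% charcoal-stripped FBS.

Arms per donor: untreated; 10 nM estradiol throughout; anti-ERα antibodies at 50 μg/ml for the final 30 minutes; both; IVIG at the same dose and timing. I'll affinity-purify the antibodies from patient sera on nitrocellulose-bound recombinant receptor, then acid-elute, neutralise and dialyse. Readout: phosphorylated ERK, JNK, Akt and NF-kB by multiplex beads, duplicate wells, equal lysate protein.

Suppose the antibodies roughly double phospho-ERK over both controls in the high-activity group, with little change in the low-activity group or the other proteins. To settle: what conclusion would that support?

It would support the conclusion that T cells from women with highly active lupus have a stronger rapid ERK response to anti-ERα antibodies than those from women with low activity. This fits greater signalling through membrane-associated ERα, and is a preliminary association with five donors per group.

Reasons: each donor supplies her own baseline, so the doubling is an induced response. IVIG at matched dose and timing argues against a general IgG effect, and the stripped, phenol-red-free medium keeps background estrogenic stimulation low.

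Could something carried in with the antibodies be responsible? Endotoxin is the obvious candidate, but purified T cells respond weakly to it, and if it were stimulating residual monocytes, NF-kB and JNK should rise along with ERK. They stay flat. Dialysis removes the elution buffer, anything in the medium is shared with the controls, and the antibody-only arm receives no estradiol stock. Contamination is therefore an unlikely explanation.

Report the result as an ERK-selective response associated with disease activity, comparing per-donor fold changes between groups after averaging the duplicate wells.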